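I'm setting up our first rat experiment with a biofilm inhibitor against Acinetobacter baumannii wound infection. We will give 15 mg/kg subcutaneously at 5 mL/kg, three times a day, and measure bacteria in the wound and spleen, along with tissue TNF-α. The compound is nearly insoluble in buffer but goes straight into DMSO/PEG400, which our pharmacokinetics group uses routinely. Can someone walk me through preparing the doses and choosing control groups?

Start with aqueous cyclodextrin, and show that it leaves your infection essentially unchanged before testing the drug. Easy dissolution is a poor reason to pick DMSO/PEG400 here. PEG400 prevents Pseudomonas aeruginosa growth at roughly the strength found in common recipes, and repeated injections of 5% DMSO/40% PEG400 can cut inflammatory readouts by something like a third and reduce spleen counts, even when given far from the wound. Against untreated rats, your drug would get credit for any such effect. Against vehicle-treated rats, it could look useless because much of the treatable disease is gone.

Your target is dose divided by volume, so 15 mg/kg at 5 mL/kg requires 3 mg/mL. Make up sulfobutylether-β-cyclodextrin or 2-hydroxypropyl-β-cyclodextrin at 1–2 g per 10 mL with sterile water. Add the solid drug and stir or sonicate until clear. After checking pH and tonicity, pass it through a sterilizing filter, then measure the drug content and how long it holds. Should that fail, your fallbacks are suspensions in carboxymethylcellulose or hydroxypropylmethylcellulose, or sesame, corn or cottonseed oil. None of those may go into a vein.

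Next, track your isolate's growth in broth alone, with each excipient and with the finished vehicle, holding nutrient content constant. A slower rise counts as interference even if the cultures eventually catch up.

Most importantly, dose a pilot set of infected rats with blank vehicle or matching volumes of saline, subcutaneously and three times daily, and take all your intended measurements. Any gap must be minor compared with the drug effect you anticipate. Uninfected rats cannot answer this question.

Carry both control groups into the full experiment. If you are forced back to DMSO or PEG, give as little as possible overall and calculate group sizes for the narrower window.

The warning rests on one intensively dosed mouse model, so your organism and schedule may be less affected. Cyclodextrin has no guarantee either, which is why you run the pilot.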